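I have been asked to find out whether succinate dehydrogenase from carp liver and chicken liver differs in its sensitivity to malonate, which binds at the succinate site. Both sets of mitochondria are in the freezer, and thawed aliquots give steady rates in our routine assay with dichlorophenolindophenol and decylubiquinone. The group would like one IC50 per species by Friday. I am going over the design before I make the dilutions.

A hasty report might dismiss these IC50s as inflated by the decylubiquinone, and that would be a mistake. The worry belongs to inhibitors that occupy the quinone site, such as carboxamide fungicides. Added quinone competes with them and makes them look weaker, possibly by a different amount in each species. For one of those, I would leave quinone out, follow succinate:cytochrome c reductase, and check complex III with glycerol-3-phosphate.

Malonate, however, binds where succinate does. Decylubiquinone does not compete for that site, so I have no reason to bring complex III into the measurement. The routine assay is right for this job.

I will dilute both preparations to similar uninhibited activity and give them the same succinate concentration, since succinate does compete with malonate. Then I will follow dye reduction at 600 nm across the malonate series, subtract the background, and fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the uninhibited rate and h is the slope. Each IC50 will go into the report with the succinate concentration beside it.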